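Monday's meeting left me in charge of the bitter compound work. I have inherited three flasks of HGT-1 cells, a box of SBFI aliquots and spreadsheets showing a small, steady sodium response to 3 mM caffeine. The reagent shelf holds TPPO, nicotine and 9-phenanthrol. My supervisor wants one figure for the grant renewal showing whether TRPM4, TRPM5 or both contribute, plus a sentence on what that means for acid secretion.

My instinct is to use those three bottles, but what does each do without caffeine? TPPO at 500 μM pushes the SBFI signal up about as far as caffeine itself, so together they would give around double. I would conclude that TRPM5 is irrelevant, when silencing it takes away most of the caffeine response. A viability test would not alert me, and action on other channels is only a suspected explanation. Nicotine would look convincing, but it also lowers resting sodium. As for 9-phenanthrol, it overlaps the dye's spectrum and lingers after washing.

So my figure has to rest on knockdown. I will silence each channel on its own, carry mock and non-targeting controls, and check transcripts by qPCR. Losing around half should be enough.

Every group needs its own vehicle and caffeine wells. With only a few percent to detect, I need six wells per condition and four or more independent experiments. I will collect the 340/380 nm excitation ratio, R, at 500 nm emission every five minutes and use the 30-minute point.

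My response is R(caffeine)/R(vehicle) − 1, and my inhibition is 1 − response(knockdown)/response(control). A drop that repeats across experiments implicates that channel.

Could less TPPO work? Possibly, as the problem is established only at one high dose in this line. I can titrate it alone, then run vehicle, caffeine, TPPO and both at a dose that leaves the baseline still. I would compare both minus TPPO against caffeine minus vehicle. Without such a dose, I won't trust subtraction. An effect surviving knockdown would suggest another target.

I also need the rise to vanish in sodium-free buffer and be absent with histamine. I will ask about elemental mass spectrometry, since a few percent in fluorescence can mean tens of percent in sodium. Proton secretion gets its own assay, where I expect to lose only about a third at most.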